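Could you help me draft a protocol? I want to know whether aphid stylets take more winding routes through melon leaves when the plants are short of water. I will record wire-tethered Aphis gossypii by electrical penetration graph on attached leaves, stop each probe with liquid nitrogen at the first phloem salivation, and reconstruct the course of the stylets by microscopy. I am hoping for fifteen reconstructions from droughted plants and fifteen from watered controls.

Your reconstructions need the stylets to be inside the leaf after freezing, which makes the direction of the pour important. Pouring onto the aphid risks losing them. For tethered aphids on melon, they reportedly stay put more often if the nitrogen strikes the reverse face. The following procedure works, although better variants may exist.

1. Budget for failures. The success rate quoted for reverse-face pouring is only about one in two or three, so thirty reconstructions call for at least 60 to 90 freezes, with more to cover dissection damage.
2. Before each recording, strap the attached leaf to a holder that also supports the aphid's wire, so that the two move together.
3. Ahead of the freeze, rotate the holder until the feeding aphid is suspended beneath the leaf.
4. Keep the liquid nitrogen under vacuum until it freezes. This takes several minutes, so begin early.
5. When your waveform appears, release the vacuum. The nitrogen will turn liquid again, and you should pour it on the upward face within about 15 seconds.
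6. Heap powdered dry ice over the leaf to stop it thawing.
7. Carry on even if the aphid has vanished. Bodies are said to break off commonly while the stylets remain.
8. Cut off the frozen leaf and freeze-substitute it in 95% ethanol for at least two days at −78.5 °C, followed by at least one day at −20 °C. Bring it slowly to room temperature.
9. Keeping it in 95% ethanol, scan the feeding side for stylets with a stereomicroscope and transmitted light, then dissect out those sites for imaging.

Tally usable samples separately for droughted and watered plants, so that you can adjust each group's numbers to its own yield. Begin with enough plants for about 55 freezes per treatment, and pour on the reverse face in both.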